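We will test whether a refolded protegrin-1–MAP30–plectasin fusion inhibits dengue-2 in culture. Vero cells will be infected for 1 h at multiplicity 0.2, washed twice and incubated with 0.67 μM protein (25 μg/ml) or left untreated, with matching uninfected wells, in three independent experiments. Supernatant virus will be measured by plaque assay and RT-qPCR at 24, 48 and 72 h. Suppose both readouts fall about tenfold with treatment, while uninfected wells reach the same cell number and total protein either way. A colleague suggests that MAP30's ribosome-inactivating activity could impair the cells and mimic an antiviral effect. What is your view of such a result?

I would accept this as evidence that the fusion inhibits dengue-2 production in Vero cells by about 90% at 0.67 μM.

The colleague's suggestion is reasonable in principle, since dengue depends on host ribosomes. However, general ribosome damage severe enough to cut virus yield tenfold should also slow growth and protein accumulation over three days. Treated uninfected wells reach the same cell number and total protein as untreated wells, so the cells are still translating and dividing essentially normally at this dose. A slight impairment that escaped both measurements would be an unlikely explanation for so large a drop. If MAP30 acted preferentially in infected cells, that would itself be a form of selective antiviral action.

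The two viral readouts also agree. Residual protein carried into the plaque assay would not explain the matching fall in supernatant RNA, so less virus is being released. Because treatment follows infection, the effect lies in replication, release or subsequent spread. General host-cell toxicity does not account for the result, and the antiviral interpretation stands.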